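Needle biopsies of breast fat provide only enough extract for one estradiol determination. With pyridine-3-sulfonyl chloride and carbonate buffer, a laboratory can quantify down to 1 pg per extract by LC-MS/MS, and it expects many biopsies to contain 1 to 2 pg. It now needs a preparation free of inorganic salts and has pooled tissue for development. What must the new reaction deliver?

Let r be the product yield relative to buffer. Signal is proportional to estradiol mass times r, so with unchanged noise and ionization the new limit is (1 pg)/r. Keeping these biopsies in range requires r near 1. A labeled standard cannot relax that requirement, because it adds no analyte signal.

This points to quinuclidine, for which r should be about 1. For the customary catalyst 4-dimethylaminopyridine (DMAP), anticipate r somewhat below one half, putting the limit above 2 pg. Even with dansyl chloride, its r is only around two thirds. Thus r belongs to the base and reagent together, and DMAP remains useful with the activated aryl fluoride MPDNP-F.

Combine dried extract, reagent and enough quinuclidine free base in acetonitrile to neutralize all HCl. Take 60 °C for 15 minutes as an unconfirmed starting point, and optimize time and base to a plateau.

These expectations have little independent confirmation. Measure r as the quinuclidine product area divided by the carbonate product area, using equal spikes, identical desalting and no internal standard normalization. Then confirm the limit in pooled tissue.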